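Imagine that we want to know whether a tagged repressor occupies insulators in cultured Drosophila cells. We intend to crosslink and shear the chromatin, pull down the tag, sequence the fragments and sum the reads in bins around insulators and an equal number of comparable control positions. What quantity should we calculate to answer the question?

Expected ChIP counts in a bin are roughly C = aSE, where a reflects sequencing depth, S is representation in the starting chromatin and E is recovery during immunoprecipitation. Comparing test sites, t, with controls, c, gives

Ct/Cc = (St/Sc)(Et/Ec).

This measures recovery only if St equals Sc. At intronic CTCF sites in human and mouse cells, starting representation is raised two- to threefold. Fly insulators may or may not be skewed, so S needs measuring.

Input prepared by the same protocol and sequenced to similar depth gives I = bS, with its own depth factor b. Using non-duplicate reads,

R = (Ct/It)/(Cc/Ic) = Et/Ec.

S cancels whatever made it uneven, provided both libraries share it. Plot them separately, since an input dip beneath flat ChIP can inflate R falsely.

E also includes nonspecific recovery, particularly at active promoters. If R is near one, therefore, report no detectable enrichment beyond input. If it is higher, claim occupancy only when an independent assay agrees or the enrichment vanishes in untagged cells with the same antibody.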